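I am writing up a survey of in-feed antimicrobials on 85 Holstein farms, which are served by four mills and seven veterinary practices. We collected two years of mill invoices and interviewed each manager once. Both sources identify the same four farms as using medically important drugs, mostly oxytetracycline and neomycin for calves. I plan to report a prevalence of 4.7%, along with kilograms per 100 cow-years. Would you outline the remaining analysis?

Get records from the seven practices before you settle on 4.7%. Premixes that veterinarians sell directly never reach a mill invoice, and managers may not mention a short outbreak treatment when asked about medicated feed. Your two sources can thus overlook the same farms, perhaps half of all users. That fraction rests on little evidence, so measure your own gap instead of applying a multiplier.

1. Request sales records and prescriptions from every practice, including paper prescriptions and earlier ones valid during your two years.

2. Call the managers back. Ask about outbreaks, and about anything from the veterinarian that went into feed or milk.

3. Assign each prescription to a mill delivery, a veterinary sale or no purchase. Call it unfilled only after searching the practice's sales.

4. Check deliveries against prescriptions too, as a few may have none. Count farms with a purchase or reported use in any source, and tabulate unfilled prescriptions separately.

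5. Compute grams of drug as feed in kg × concentration in mg/kg ÷ 1000. For unstated quantities, use animals × days × daily intake. The defaults are 2 kg of calf feed, 15 g of replacer powder per kg of body weight, or total dry matter at 2% of body weight.

6. Verify that the days describe treatment and are not simply the prescription's validity period. Ask managers for missing head counts, and whether counts mean animals present or raised per year.

7. Prorate to your survey window, convert to kilograms, divide by cow-years and multiply by 100.

8. Compare sources with Lin's concordance coefficient and Bland–Altman plots, treating medically important drugs separately because ionophores can hide disagreement.

Acknowledge that purchases do not prove administration. If the practices decline, report that at least four farms used these drugs and that both sources may miss veterinarian-supplied products.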